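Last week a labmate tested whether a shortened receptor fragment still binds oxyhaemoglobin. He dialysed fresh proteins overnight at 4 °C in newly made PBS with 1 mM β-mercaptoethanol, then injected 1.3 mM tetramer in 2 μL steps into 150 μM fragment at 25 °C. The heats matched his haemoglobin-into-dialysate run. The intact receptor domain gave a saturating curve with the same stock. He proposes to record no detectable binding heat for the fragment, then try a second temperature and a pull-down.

The dialysis buffer contained fresh β-mercaptoethanol from the start, and that decides how this trace should be read. Oxyhaemoglobin above about 1 mM tetramer can give false negatives after a night without reductant, even in the cold, probably through oxidative damage to the binding surface. His proteins were protected throughout, and the intact domain shows directly that the stock could bind. There is no reason to remake the samples, and his plan should proceed as follows.

1. He should subtract the full haemoglobin-into-dialysate run from both data sets, injection by injection. Tetramers dissociate into dimers as they are diluted, and this background changes during the titration, so a constant offset will not do.
2. He should fit the intact domain's curve, stating that concentrations refer to tetramer. If one domain binds each αβ dimer, the stoichiometry should be near 0.5 tetramers per domain.
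3. He should record that the fragment gave no heat above background, along with the concentrations, buffer and temperature. A dissociation constant cannot be fitted to those data.
4. He should repeat the fragment titration at another temperature, such as 15 °C, with the same sample handling and a new blank. A binding enthalpy that happens to be near zero at 25 °C will usually become measurable when the temperature changes.
5. He should run the pull-down with the intact domain as a positive control and bare beads as a negative control, or use NMR. A weakened fragment may still bind in these assays while its heat is lost in the haemoglobin background.

If both follow-up tests are negative, he can report that the truncation removes detectable binding. If only the pull-down is positive, the fragment probably retains a weak interaction. His proposed description of the present result is correct in either case.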